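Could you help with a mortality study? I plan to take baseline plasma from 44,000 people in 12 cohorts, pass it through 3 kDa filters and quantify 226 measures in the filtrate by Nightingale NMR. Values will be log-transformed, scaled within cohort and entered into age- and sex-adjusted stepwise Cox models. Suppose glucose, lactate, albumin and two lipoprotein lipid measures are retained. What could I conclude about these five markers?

The five markers begin together in plasma but separate at the filter. Glucose, at 180 Da, and lactate, at about 90 Da, pass through, although any protein-bound lactate stays behind. Delayed plasma separation can also convert glucose into lactate beforehand. Albumin, at about 66 kDa, is retained, as are the far larger lipoproteins with their cholesterol, triglycerides and phospholipids. Most of the 226 measures describe this discarded material.

The spectrometer therefore receives essentially no albumin or lipoprotein. Nightingale quantification is calibrated on intact serum or plasma, so filtrate would probably fail quality control or return missing and near-zero values. Log transformation and scaling could then make residual noise or leakage look like ordinary variation, and stepwise selection could retain it through chance or handling differences associated with mortality.

Ordinary platform error is a much smaller concern. These abundant analytes are generally measured well in intact plasma, and random error would mostly weaken associations. Here, three of the analytes would be absent.

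Nothing biological could be concluded about albumin or the two lipid measures, and their selection would signal an artefact or a sample that had not been filtered as described. Glucose and lactate might have real mortality associations, but would need validated quantification in filtrate and refitting without the spurious terms. The filtration should be dropped and intact plasma submitted. Markers selected then could be described as associated with mortality after age and sex adjustment, with prediction requiring external validation and causation remaining unestablished.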